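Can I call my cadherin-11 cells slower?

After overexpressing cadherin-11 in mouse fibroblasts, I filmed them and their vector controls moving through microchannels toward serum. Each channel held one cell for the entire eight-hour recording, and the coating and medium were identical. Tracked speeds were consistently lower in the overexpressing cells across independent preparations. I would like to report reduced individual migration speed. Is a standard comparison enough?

Best answer: Yes. Raising an adhesion protein can distort a migration result when cells are packed together, as in a long, heavily seeded transwell, where they hold one another above the filter. Each of your cells was alone in its channel, with no neighbour to restrain it, so that explanation does not apply.

Calculate the mean speed for each line within each preparation, then make a paired comparison using preparations as your replicates. Give the effect size and its confidence interval, and describe it as reduced individual migration speed in these channels.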